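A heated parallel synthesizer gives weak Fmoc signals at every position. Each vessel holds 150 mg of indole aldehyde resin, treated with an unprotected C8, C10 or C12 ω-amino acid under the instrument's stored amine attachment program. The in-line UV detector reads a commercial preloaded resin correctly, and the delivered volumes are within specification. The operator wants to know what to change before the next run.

Inspect the program's solvent and drying agent. THF and dichloromethane dissolve these building blocks poorly, whereas 3:2 acetic acid/methanol allows direct attachment. Changing only the solvent is insufficient if trimethyl orthoformate remains, because you can expect around a third of the loading that 3 Å molecular sieves provide.

Run these steps offline if the vessels cannot accommodate pellets.

1. Give each resin portion 5 g of sieves and 5 mL of anhydrous methanol.
2. Add 20 equivalents of amino acid, fully dissolved in 7.5 mL of glacial acetic acid, and agitate for 18 hours at 37 °C.
3. Pour the suspended resin away from the sieves, reusing the supernatant to rinse out stragglers.
4. Introduce 30 equivalents of NaBH3CN in 2.5 mL of anhydrous methanol, and stir for 18 hours at ambient temperature. Vent into a fume hood, since hydrogen evolves and HCN may form.
5. Rinse with methanol until dust-free, dry, protect with Fmoc-OSu and repeat the reading.

The size of the gain has limited support, so keep one orthoformate control for each chain length.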